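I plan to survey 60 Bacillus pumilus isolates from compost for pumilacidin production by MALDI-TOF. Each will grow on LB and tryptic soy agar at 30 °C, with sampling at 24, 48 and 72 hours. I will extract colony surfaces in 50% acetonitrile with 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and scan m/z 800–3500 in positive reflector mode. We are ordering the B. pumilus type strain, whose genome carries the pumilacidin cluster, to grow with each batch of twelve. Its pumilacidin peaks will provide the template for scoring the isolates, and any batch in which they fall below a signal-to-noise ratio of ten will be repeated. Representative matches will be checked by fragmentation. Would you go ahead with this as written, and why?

The chemistry suits the target. Pumilacidins are surfactin-family lipopeptides whose protonated and alkali-adduct ions fall at roughly m/z 1000–1150, well within the scan, and they are readily detected with this solvent and matrix. Production depends on nutrients and cell density, and accumulated product can later decline, but two media and three sampling times give reasonable coverage. Confusion with overlapping surfactin homologues is addressed by the planned fragmentation.

The unsupported step is the assumption that the type strain will supply the peaks. It is still being ordered, and the only stated evidence is that it carries the cluster. Production also requires intact synthetases, their activation by a phosphopantetheinyl transferase, and regulation that switches them on under these conditions. Strains long maintained in culture can lose any of these. Bacillus subtilis 168, for example, retains the surfactin operon but makes essentially none because its sfp gene is defective.

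The B. pumilus type strain may well produce pumilacidin, but silence or weak output is a risk that nothing stated excludes. Extra time points would not overcome a genetic defect, and loading more extract could worsen ion suppression. Because this one strain provides both the scoring template and the acceptance criterion, a nonproducer would leave no template and make every batch fail repeatedly, even with a working instrument and strongly producing isolates.

The survey should therefore go ahead only after a short pilot of the control. Grow the type strain on both media, sample at all three times, and require fragmentation-confirmed pumilacidin peaks reproducibly above a signal-to-noise ratio of ten, applying the batch rule only to the conditions that pass. Run authentic pumilacidin or an extract from a chemically verified producer alongside it, so that absent production can be distinguished from failed detection. If the type strain fails, replace it with a verified producer, which could be a confirmed compost isolate.

With a demonstrated producer as the control, the method is very likely to work. Whether the type strain can fill that role remains uncertain until its spectrum has been seen.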